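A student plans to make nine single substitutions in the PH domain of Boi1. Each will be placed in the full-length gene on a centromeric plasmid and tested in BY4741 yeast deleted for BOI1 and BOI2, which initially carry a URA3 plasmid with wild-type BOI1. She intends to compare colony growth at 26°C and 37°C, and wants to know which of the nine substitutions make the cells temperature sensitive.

**Question 1. If a mutant grows on both of her plates, what can she conclude?**

She can conclude only that it grows at those two temperatures. Calling it insensitive would assume that anything able to grow at 37°C can also grow a little below it, and that assumption is false for Boi1. In this background, the full-length, plasmid-borne alleles boi1-1, boi1-2 and boi1-3 support growth at 26°C, fail at 35°C, and support quite good growth at 37°C. Her plan would put any such mutant in the wrong group.

**Question 2. How should she carry out the test?**

She should transform in each mutant plasmid, with a wild-type plasmid as a separate control, and select on 5-FOA at 26°C for cells that have lost the URA3 plasmid. She should then grow the strains at 26°C, adjust them to equal density, and prepare tenfold serial dilutions. These go onto four identical plates, each including wild type, for incubation at 26, 30, 35 and 37°C. After two days, she should compare each mutant with the control on its own plate. A mutant is temperature sensitive if it grows at 26°C and fails at any higher temperature where wild type grows. The 35°C plate is the essential addition, because that is where the known alleles reveal their defect.

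**Question 3. Suppose that one mutant fails at 35°C but grows at 37°C. Must she explain this before using it?**

She need not. Heat may raise the level of the lipid PI(4,5)P2 enough to make up for weaker binding by the PH domain, or a stronger stress response may restore growth, but neither account is proven. Her choice of conditions rests on the growth profile itself. Since that profile depends on the construct, she should repeat the four plates if she later shortens or otherwise alters the protein. For the present construct, she should record the mutant as temperature sensitive and use 35°C as its restrictive temperature.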